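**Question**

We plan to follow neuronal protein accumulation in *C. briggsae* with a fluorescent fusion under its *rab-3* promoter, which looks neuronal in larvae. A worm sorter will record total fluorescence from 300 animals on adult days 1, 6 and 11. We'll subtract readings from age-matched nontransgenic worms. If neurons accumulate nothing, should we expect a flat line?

**Best answer**

Most people would point to rising gut autofluorescence, but your age-matched subtraction covers that.

What concerns me is that one marker defines the source of the signal at stages nobody has inspected. Identity markers are often shared with cells that the original survey missed. When fetal mouse gonads undergo sex reversal, an expanded second population satisfies the staining rule for granulosa cells and inflates their count. Likewise, your sorter would add any newly expressing tissue to the neurons. You might see a rise and mistake it for neuronal accumulation, and nontransgenic worms couldn't correct it.

In *C. elegans*, *rab-3* reporters can appear in the intestine from about adult day 5, most strongly at the rear. Your species may differ, so treat this as a possibility to check. Image transgenic and control worms on all three days with identical settings. If the gut gains transgene signal, measure anatomically identified neurons by microscopy. Use whole-worm totals only if expression remains neuronal through day 11.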